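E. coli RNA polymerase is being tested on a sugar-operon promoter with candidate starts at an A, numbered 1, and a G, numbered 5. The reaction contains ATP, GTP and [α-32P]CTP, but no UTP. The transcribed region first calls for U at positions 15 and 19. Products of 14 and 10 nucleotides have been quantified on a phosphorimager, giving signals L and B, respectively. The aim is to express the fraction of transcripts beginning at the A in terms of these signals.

Crediting all of L to the A could invent a start. G-initiated chains leaking past position 15 reach 19 − 5 = 14 nucleotides too, so L only sets a maximum.

Under matched conditions, [γ-32P]GTP marks only G-initiated chains. Omit phosphatase, include an inactive-enzyme control, and measure their long-to-short ratio, r.

Let k, n and m count C residues in the short, read-through and A-initiated products. Then S = B/k chains stopped and rS leaked, contributing rSn to L. Hence A-initiated RNA is X = (L − rSn)/m, and its fraction is X/[X + S(1 + r)], assuming similar turnover and negligible further leakage.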